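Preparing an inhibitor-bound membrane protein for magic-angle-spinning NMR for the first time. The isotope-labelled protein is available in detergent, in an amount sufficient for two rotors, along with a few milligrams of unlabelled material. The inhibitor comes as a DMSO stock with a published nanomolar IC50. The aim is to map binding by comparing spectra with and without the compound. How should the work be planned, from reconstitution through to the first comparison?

Reconstitute the labelled protein as one batch and split it into inhibitor and DMSO-only samples, so that preparation differences don't masquerade as binding. Rehearse everything with the unlabelled material first.

- Try a lipid known to support activity and a native-like mixture (4:1 POPE/POPG for E. coli proteins) at lipid-to-protein weight ratios of 0.5, 1 and 2, removing detergent with Bio-Beads or dialysis. Choose the lowest ratio that preserves function.
- Measure inhibition or binding in both, from 1 to 300 equivalents. A nanomolar inhibitor entering through the bilayer may do little at tenfold excess in short, saturated lipids like DMPC/DMPA, possibly through poor penetration. Choose the mixture needing less compound, since heavy loading can disrupt membranes.
- Add inhibitor to the dilute vesicle suspension at that verified dose, with at least two to three equivalents per site. A greasy compound may need extra because it partitions into lipid.
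- Match DMSO at 1% or less, incubate for an hour or longer for a slow binder, then ultracentrifuge and pack both rotors equally hydrated.
- Record a 1D carbon CP, a 20 to 50 ms DARR and an NCA, matching spinning rate, sample temperature and referencing. Repeat one control spectrum to measure variability.

Look for clustered changes, including lost or sharpened peaks. Carbon shifts above roughly 0.3 ppm are promising, but mapping needs assignments, and allosteric changes also move peaks. If nothing changes, measure inhibitor in an unlabelled pellet by HPLC.

If the site is inaccessible in vesicles of either mixture, split the batch before detergent removal and keep inhibitor present throughout. Top it up afterwards, because Bio-Beads adsorb hydrophobic compounds.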